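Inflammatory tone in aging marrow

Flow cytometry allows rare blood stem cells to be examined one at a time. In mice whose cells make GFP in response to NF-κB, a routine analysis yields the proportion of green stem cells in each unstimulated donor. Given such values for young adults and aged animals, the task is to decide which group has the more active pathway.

The green proportion can shrink with age even as signaling grows. Low-level activity may be invisible, and strongly responding old cells may mature out of the stem cell gate, although both explanations remain unproven. Judge activity instead from freshly isolated cells, using phospho-p65 in the stem and progenitor pool and Il6 mRNA, IL-6R and TLR4 in stem cells. Infer a decrease only when these decrease. Before assigning GFP any meaning, confirm that LPS plus Pam3CSK4 induces it at both ages, and test by replating whether green cells lose more self-renewal in aged donors.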